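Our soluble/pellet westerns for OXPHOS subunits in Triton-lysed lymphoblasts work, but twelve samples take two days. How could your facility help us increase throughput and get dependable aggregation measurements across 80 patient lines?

The biggest gain in speed would come from replacing most westerns with a 96-well readout, but check your fractionation first. After Triton alone, membrane subunits such as COX2 can pellet as easily dispersed material, overstating aggregation. I'd suggest this plan, with instruments, costs and timing to be confirmed with the facility:

1. Pilot six to eight lines you have already measured, including healthy controls and a heat-stressed positive control. Fix the cell number, detergent-to-protein ratio and spin, since each shifts the apparent insoluble fraction.
2. Sonicate half of each pilot lysate before spinning, starting with eight 5-second pulses on ice. Heat-induced aggregates should still pellet, while SOD2 and VDAC in healthy controls should dissolve. If your subunits are released, screen with sonication.
3. Choose the readout. Fluorescent dot blots are cheapest for antibodies that give one clean band. Capillary immunoassays are better if you need size separation, while mass spectrometry covers dozens of subunits at once.
4. Screen three independent cultures per line in randomised batches, each with a shared reference sample. That makes 480 soluble and pellet fractions. Report pellet signal as a share of the total, corrected for loading and within the linear range.
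5. Confirm hits with your existing western, with and without sonication. Excess pellet signal that survives supports aggregation, while released material could be loose aggregates or poorly extracted membrane.

Harvest at matched density and viability, and add nuclease with magnesium, as DNA traps soluble protein in pellets. If frozen cells match fresh ones in the pilot, you can bank lines as they grow.

To get started, send your protocol, antibody list and a representative blot.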